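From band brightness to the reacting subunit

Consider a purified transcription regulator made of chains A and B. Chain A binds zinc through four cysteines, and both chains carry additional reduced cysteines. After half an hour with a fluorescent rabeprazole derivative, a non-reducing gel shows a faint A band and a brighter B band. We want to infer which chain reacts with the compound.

Add N-ethylmaleimide (NEM) 10 minutes before the probe, leave it in, and label for 2.5 minutes before non-reducing electrophoresis.

Because the adduct is a disulfide that thiols attack, each band obeys:

signal = captured − released − transferred out + transferred in.

Initially, the fraction exchanged is roughly k × [free thiol] × time, where k is an effective rate constant. Capping shrinks the concentration, and brevity shrinks the time. Late quenching reverses nothing. Zinc largely shields its ligands from NEM while permitting capture, so signal approaches captured label.

Experimental support is slim, so try 0, 1, 10 and 50 mM NEM, choosing the lowest selective concentration.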